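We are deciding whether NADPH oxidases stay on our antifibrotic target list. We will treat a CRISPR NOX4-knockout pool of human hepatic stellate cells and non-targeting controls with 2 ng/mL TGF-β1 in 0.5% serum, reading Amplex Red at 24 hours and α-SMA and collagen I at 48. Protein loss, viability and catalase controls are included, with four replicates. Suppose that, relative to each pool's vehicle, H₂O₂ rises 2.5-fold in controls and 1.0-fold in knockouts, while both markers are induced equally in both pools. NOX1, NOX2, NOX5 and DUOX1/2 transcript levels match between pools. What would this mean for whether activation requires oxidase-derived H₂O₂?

We should first ask whether the knockout did its job, because a pool is a mixture of alleles and can include cells with working NOX4. Survivors could in principle sustain a response, but with protein loss confirmed and the peroxide rise abolished, they are an unlikely explanation for undiminished induction of both markers. Viability and catalase controls also make dying cells or a peroxide-independent signal poor explanations.

Then there are the cells themselves. Stellate cells expanded on plastic long enough for editing are already partly activated, so we are measuring a further push by TGF-β1. That limits what we can say about leaving quiescence, although both markers still rise, so we do have a response to compare.

The harder question is what our knockout stands for. We have removed one member of a family. Matching NOX1, NOX2, NOX5 and DUOX transcripts argues against compensatory transcription, but it leaves whichever of those enzymes are expressed in place. They are switched on by subunit assembly, Rac or calcium, and need no extra mRNA to contribute.

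Does the flat Amplex Red result close that gap? A value of 1.0 means unchanged from the knockout's own vehicle, so basal production could be substantial. The assay also sees peroxide that escapes into the medium at 24 hours. A burst in the first minutes, or a local pool consumed by peroxiredoxins near the receptor, could support signalling without appearing there. Added catalase stays outside the cells and cannot exclude that either. We would have no evidence that such a source is required, but we would not have removed it.

We would therefore conclude, with good confidence, that NOX4 and the late extracellular peroxide rise are dispensable for inducing these two markers under these conditions. Whether activation requires oxidase-derived H₂O₂ at all would remain open. We would move NOX4 down the list and keep the other oxidases on it as untested, since dropping the family risks discarding a real target.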